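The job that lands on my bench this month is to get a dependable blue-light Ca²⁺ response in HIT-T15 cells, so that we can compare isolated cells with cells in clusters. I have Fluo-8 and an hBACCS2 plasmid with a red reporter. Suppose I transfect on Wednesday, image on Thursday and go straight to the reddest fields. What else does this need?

It needs channels. hBACCS2 only opens the Orai a cell already has, and usable Orai runs short in high expressers of this line. Redder cells give smaller responses, so I would be steering toward the weaker ones.

Human ORAI1 on the same transcript gets many cells responding, from dim to bright. That makes the plasmid my first task. I'll get hBACCS2-IRES-ORAI1-IRES-mCherry, let ΔF/F at 100 s tell me which expression range to use, and compare isolated and clustered cells within that range, keeping those that don't respond.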